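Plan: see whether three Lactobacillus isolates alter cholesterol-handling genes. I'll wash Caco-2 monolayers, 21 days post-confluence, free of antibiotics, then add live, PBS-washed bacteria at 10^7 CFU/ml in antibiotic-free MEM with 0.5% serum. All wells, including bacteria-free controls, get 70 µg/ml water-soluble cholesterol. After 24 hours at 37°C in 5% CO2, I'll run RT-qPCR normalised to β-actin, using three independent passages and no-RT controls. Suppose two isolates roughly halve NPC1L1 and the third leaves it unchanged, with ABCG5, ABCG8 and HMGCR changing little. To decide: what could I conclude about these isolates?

Relative RT-qPCR in treated cultures relies on the cells staying healthy and the medium remaining comparable between wells. Those conditions are easily met with a drug, but live bacteria can multiply and make acid, so toxicity needs considering. The host here is a mature, differentiated monolayer, which generally tolerates lactobacilli at this dose. The bacteria are washed free of acidic broth, and low-serum MEM is a poor growth medium for such fastidious organisms. Standard MEM holds about 5.5 mM glucose, which could yield roughly 11 mM lactic acid against about 26 mM bicarbonate. In a CO2 incubator, even complete fermentation would lower the pH by only a few tenths. Damage sufficient to halve a transcript would also be unlikely to spare ABCG5, ABCG8 and HMGCR, since loss of differentiated cells should pull the other enterocyte transporters down too. Toxicity is therefore an unlikely explanation.

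The comparison also assumes a similar cholesterol supply. Water-soluble cholesterol is carried by cyclodextrin, which is matched across wells, but lactobacilli can bind or take up cholesterol. The bacterial mass is small relative to 70 µg/ml, however, and substantial depletion should raise HMGCR and, if anything, NPC1L1 through SREBP2. That is the opposite of the observed direction. Milder metabolic effects, such as glucose use or lactate release, could contribute, but these would be routes by which the isolates act, and the experiment does not distinguish them from a specific signal.

The supported conclusion is that two isolates lower NPC1L1 mRNA about twofold in cholesterol-supplemented Caco-2 cells under these conditions, while the third does not, with little effect on the other three genes. Those two are reasonable candidates for follow-up. Showing that they reduce cholesterol absorption would require NPC1L1 protein measurements and a micellar cholesterol uptake assay.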